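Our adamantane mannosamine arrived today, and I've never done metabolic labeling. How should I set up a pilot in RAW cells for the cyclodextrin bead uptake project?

Start with a dose range, since bulky adamantane may incorporate poorly.

1. Make a 100 mM stock in dry DMSO and freeze aliquots.
2. Seed 50,000 cells per well in 24-well plates and leave overnight.
3. Feed 0, 50, 100, 200 and 400 µM for 48 hours in triplicate, all at 0.4% DMSO. Include 50 µM Ac4ManNAz, detected with DBCO dye, as a positive control.
4. Check counts and viability, then add about ten fluorescent beta-cyclodextrin beads per cell for 30 minutes on ice, which prevents phagocytosis. Wash and measure binding by flow.
5. Confirm specificity with plain beads and with cyclodextrin beads preblocked with 1 mM amantadine.

Take the lowest healthy dose giving blockable binding into a one hour uptake assay at 37°C. Adamantane itself can activate RAW cells and raise uptake, so compare all three bead types within one labeled batch. Check CD86 too, including cells fed dose-matched amantadine (tag only) or Ac4ManNAc (sugar only). If nothing binds, check incorporation by sialic acid LC-MS.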